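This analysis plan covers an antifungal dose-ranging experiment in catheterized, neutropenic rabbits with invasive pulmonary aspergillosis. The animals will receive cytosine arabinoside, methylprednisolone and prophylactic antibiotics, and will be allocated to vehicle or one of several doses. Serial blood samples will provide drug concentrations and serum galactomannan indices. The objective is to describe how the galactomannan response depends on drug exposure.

Some rabbits prepared this way have a galactomannan index above 3 before inoculation, and it stays flat, so their response cannot be interpreted. Although the evidence is anecdotal, up to about a third of the response data can be lost. Assaying everything at the end would reveal this too late.

**Eligibility.** Each rabbit will be tested on arrival and again after preparation, because these probable false positives have no established source and could arise at either stage. Results will be read before allocation and inoculation. An index above 3 will disqualify an animal, and weaker positives will be retested. Only rabbits with a negative baseline will be inoculated.

**Late discoveries.** If a high pre-inoculation value emerges afterward, that rabbit's galactomannan data will be excluded and its pharmacokinetic data retained. Baselines will not be subtracted, since a flat trace would then resemble complete suppression. Exclusions will rest on pre-inoculation values alone and be reported by group.

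**Model fitting.** We will fit the exposure-response curve only if the retained controls show rising galactomannan and every dose group still has enough animals.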